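A fly that becomes more nocturnal when its clock cells overproduce an enzyme seems to reveal that enzyme's function. Yet unrelated proteins can also shift day and night activity, possibly by burdening the cells. Parental controls make no extra protein, so they cannot tell the difference. Whenever something is compared with nothing, its commonplace effects can look distinctive.

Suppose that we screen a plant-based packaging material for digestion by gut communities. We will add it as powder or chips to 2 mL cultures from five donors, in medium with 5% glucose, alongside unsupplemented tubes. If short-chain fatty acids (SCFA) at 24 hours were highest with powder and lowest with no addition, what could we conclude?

The packaging is the extra protein, and the unsupplemented tubes are the parents. We could conclude that the material raises SCFA, but calling this digestion might invent an activity. Wholly non-nutritive particles can produce the same ordering through a modest increase, even after a day in this much sugar. The cause is uncertain and not all laboratories see the effect, so it must be checked.

Run washed glass beads matching the powder and chips, at several masses from 0 to 500 mg, with the same glucose and donors. Compare them with the packaging at similar surface area. If beads reproduce both the ordering and the size of the increases, report that the SCFA results give no evidence of digestion.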